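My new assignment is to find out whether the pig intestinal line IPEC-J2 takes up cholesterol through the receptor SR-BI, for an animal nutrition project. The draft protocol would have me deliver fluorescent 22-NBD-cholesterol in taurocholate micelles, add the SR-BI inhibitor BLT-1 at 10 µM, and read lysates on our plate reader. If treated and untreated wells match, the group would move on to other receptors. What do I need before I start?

What stands out is that the whole decision rests on NBD responding to BLT-1. In differentiated human Caco-2 cells fed 5 mM taurocholate micelles, it doesn't respond, although the same treatment removes over half the uptake of the pyrene probe 21-methylpyrenyl-cholesterol. If pig cells behave likewise, we could abandon a working receptor, however many wells I ran. I therefore need a pilot with both probes.

First, I'll give each at 5 µM in matching micelles, with and without inhibitor. Radiolabelled cholesterol would do if I can't get the pyrene compound.

Next, I'll wash in buffer with 2 mM taurocholate, lyse in 0.5% SDS, and quantify against standards in lysate. My excitation/emission settings will be 330/400 nm for pyrene and 470/530 nm for NBD.

If only pyrene drops, I'll adopt it and work out replicates from its effect and variance. That pattern won't identify the drug's target, so I'll also see whether SR-BI knockdown makes the effect smaller.

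If NBD drops, I'll check viability and repeat in cells lacking SR-BI. A drop that needs the receptor could make NBD usable, while one that persists points elsewhere.

If neither drops, I'll check that the inhibitor is active, that these cells express SR-BI, and that the carrier is suitable.

I also mustn't assume that NBD simply diffuses in, since the picture varies from lab to lab. Its uptake can fall in mouse macrophages with SR-BI deleted, and in Caco-2 given about 50–100 µM ezetimibe, an inhibitor of the transporter NPC1L1. Before using it as a passive control, I'd test ezetimibe and a knockdown of either protein in the pig cells.

I'll order the second probe today and ask the group to keep SR-BI on the list until the pilot is read.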